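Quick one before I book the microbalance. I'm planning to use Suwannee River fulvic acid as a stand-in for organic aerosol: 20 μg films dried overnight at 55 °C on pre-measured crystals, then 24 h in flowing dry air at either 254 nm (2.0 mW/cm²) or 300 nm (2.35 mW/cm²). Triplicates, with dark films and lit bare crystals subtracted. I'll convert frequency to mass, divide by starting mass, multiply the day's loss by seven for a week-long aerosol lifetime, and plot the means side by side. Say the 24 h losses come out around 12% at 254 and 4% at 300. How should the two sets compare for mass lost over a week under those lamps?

Your dark films and lit bare crystals cover evaporation, drift and lamp effects, so I'd trust the 24 h losses. Multiplying by seven gives 84% at 254 nm and 28% at 300 nm, but that requires each film to shed as much mass on day seven as on day one.

Simple depletion already undermines that. Even if the remaining material stayed equally reactive, losing 12% and 4% of what is left each day would give about 59% and 25%, shrinking the ratio from 3 to 2.4. A constant rate could hold if an opaque film eroded cleanly to expose fresh material, but yours are only roughly a few tenths of a micrometre thick, so much of their depth is being aged from the start.

Fulvic acid is also a mixture whose reactivity changes. Its easily lost groups go first, its chromophores bleach, and the residue becomes harder to volatilise. Oxidation can create new reactive groups, but to reach 84%, the last day would have to remove over 40% of the remaining film, compared with 12% on the first. Slowing is far likelier, and it should set in sooner at 254 nm, where the film is processed faster.

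I'd therefore expect more loss at 254 nm after a week, but probably by less than threefold, and well short of 84%. Both totals may fall below even the first-order estimates of 59% and 25%, and a single 24 h endpoint can't tell you how far. Book a full seven-day run at each wavelength, with matching controls, and log frequency throughout to see whether the curves level off. If you can only get one-day slots, plot 12% and 4% as measured 24 h losses under those lamps and drop the multiplication.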